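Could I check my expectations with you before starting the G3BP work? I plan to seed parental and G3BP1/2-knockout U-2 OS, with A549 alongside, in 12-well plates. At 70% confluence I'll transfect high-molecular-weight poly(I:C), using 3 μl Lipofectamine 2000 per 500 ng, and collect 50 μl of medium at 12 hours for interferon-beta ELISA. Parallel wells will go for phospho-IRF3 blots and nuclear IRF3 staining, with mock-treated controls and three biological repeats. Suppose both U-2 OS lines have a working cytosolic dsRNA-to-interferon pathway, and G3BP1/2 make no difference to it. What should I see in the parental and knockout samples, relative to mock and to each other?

Lipofectamine packages poly(I:C) into complexes that are endocytosed and release some RNA into the cytosol. Long dsRNA there is sensed mainly by MDA5, which signals through MAVS and TBK1 to phosphorylate IRF3. IRF3 then enters the nucleus and helps switch on interferon-beta.

All of that depends on delivery, so could the RNA fail to get in? U-2 OS cells lipofect readily, 3 μl per 500 ng is ample reagent, and poly(I:C) needs only to reach the cytosol, where modest amounts trigger signalling. Both lines also share the same background and treatment. I see no reason to expect delivery to limit you.

So mock wells should show little or no phospho-IRF3, mostly cytoplasmic IRF3, and interferon-beta near or below the detection limit. After poly(I:C), both parental and knockout cells should show a clear phospho-IRF3 band, nuclear IRF3 in a substantial fraction of cells, and interferon-beta well above mock. Phosphorylation and nuclear entry often peak within the first several hours, so they may be declining by 12 hours, whereas secreted interferon accumulates. A549 should respond too, though its absolute output may differ.

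If G3BP1/2 make no difference, the phospho-to-total IRF3 ratio, the percentage of positive nuclei and the interferon concentration should match between parental and knockout cells, within the scatter of your three repeats. You should see both lines clearly induced, and to about the same extent.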